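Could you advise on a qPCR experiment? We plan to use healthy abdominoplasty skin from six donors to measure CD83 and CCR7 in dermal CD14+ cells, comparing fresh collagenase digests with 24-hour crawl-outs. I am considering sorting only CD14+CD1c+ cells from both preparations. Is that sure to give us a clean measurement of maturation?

No, although it is the right default. Without it, you may compare a digested mixture with just one of its components. CD1c+ dendritic-like cells can make up essentially all the non-autofluorescent CD14+ emigrants, while CD1c− macrophage-like cells remain in the dermis. Their existing transcriptional differences would then appear to be induced. Matching the gate addresses that, but cannot separate maturation from other effects of isolation and culture. Retention also has little direct evidence behind it, and findings differ from lab to lab.

Exclude autofluorescent and XCR1+ cells, and set CD1c with a fluorescence-minus-one control for each preparation. Start by including dim positives, as staining can weaken in culture. Save the CD1c− fraction.

With your first two or three donors, count both subsets in the fresh digest, the crawl-outs including adherent cells, and the digested residual dermis. Missing CD1c− cells or extra CD1c+ cells call for a 24-hour culture of each sorted subset to test for death or conversion.

If CD1c− cells stay behind and emigrants are CD1c+, proceed with your sort. If many leave, confirm their identity with additional markers and assay both subsets separately.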